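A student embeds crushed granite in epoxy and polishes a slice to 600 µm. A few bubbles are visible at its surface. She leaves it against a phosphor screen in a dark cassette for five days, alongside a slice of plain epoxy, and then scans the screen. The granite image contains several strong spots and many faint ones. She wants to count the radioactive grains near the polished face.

**Question 1. Could the bubbles be generating the faint spots?**

No. Air pockets create false hotspots in high-voltage gas detectors, mainly in sections thicker than about 100 µm, probably because charge accumulates and discharges. Her exposure used a phosphor screen, which stores energy from radiation passively. There was no applied field to drive a discharge.

**Question 2. Does she need a thinner slice or a record of each spot's counts over time?**

She needs neither. With a gas detector, she would check whether each signal stayed steady, rose to a plateau or faded. A screen gives one accumulated image, and the artifacts that this check targets do not arise in it.

**Question 3. How should she obtain her count?**

She should proceed in the ordinary way, measuring background and its scatter over the plain epoxy, setting one threshold clearly above that scatter, and counting distinct spots that exceed it. Dividing by the granite area gives detectable spots per unit area. She should state the threshold and exposure time, since weak grains may be missed and close neighbours may merge.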